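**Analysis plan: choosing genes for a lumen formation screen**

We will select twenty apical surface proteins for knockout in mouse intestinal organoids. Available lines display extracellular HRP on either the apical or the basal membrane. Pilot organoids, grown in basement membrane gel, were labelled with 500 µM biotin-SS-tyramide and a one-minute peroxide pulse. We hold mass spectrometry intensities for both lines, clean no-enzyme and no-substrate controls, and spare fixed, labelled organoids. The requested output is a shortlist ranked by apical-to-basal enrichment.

The pilot used a high substrate dose in cells surrounded by matrix. Under these conditions, even apical HRP can label mainly basement membrane micrometres away, probably because radicals saturate nearby targets and keep diffusing. Both datasets could therefore largely describe matrix, making their ratio a poor guide to knockouts. The controls cannot resolve this, as remote labelling also depends on enzyme and substrate. Ranking will follow these steps.

1. We will co-stain spare organoids for HRP and biotin and measure the distance between peaks from lumen to gel. The apical line is decisive, because the basal line will look correct either way.
2. If distant signal appears, we will treat fixed, labelled samples with 0.05% collagenase for 30 minutes. Its disappearance would confirm a matrix sink. We will then increase laser power to seek faint apical labelling.
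3. We will titrate substrate through 500, 50, 40, 20 and 10 µM, retaining a 30-minute incubation and one minute with 1 mM peroxide. This is the essential correction, and a tenfold reduction may be too small. A 15-second reaction is the alternative.
4. For every apical-bait cell measured, we will compute R = (apical intensity − background) / (matrix intensity − background). Acceptance requires high R, coincident bait and biotin peaks, and reproducibly detectable signal.
5. We will titrate each line in the exact preparation used for harvest. Releasing organoids from the gel or adding a bait in another compartment will trigger a new series.
6. We will rank candidates only from material labelled under accepted conditions. If the pilot fails the imaging check, we will collect new proteomic data before ordering guides.

The dose range derives from limited imaging of fly tissue, and better specificity has not been verified by mass spectrometry. We will therefore confirm the apical location of shortlisted proteins by staining.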